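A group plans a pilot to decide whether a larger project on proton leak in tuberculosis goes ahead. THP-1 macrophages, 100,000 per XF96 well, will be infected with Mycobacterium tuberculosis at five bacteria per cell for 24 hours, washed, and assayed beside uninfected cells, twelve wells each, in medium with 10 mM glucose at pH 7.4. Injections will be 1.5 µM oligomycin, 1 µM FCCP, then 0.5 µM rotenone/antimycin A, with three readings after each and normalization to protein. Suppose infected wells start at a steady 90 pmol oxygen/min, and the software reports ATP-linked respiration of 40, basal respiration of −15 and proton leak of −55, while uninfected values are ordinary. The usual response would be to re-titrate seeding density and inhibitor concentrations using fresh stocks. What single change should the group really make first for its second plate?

Negative respiration has to come from a subtraction, so I'll rebuild the trace. Basal is the starting rate minus the rate after rotenone/antimycin, which puts that final rate at 105 pmol/min. Oligomycin took 90 down to 50, and 50 minus 105 gives the leak of −55. The supposed nonmitochondrial floor is therefore about twice the total consumption measured earlier, and cannot be the background that applied then.

Could the inhibitors be bad? That would leave FCCP-driven respiration running, but the same stocks work in uninfected wells. Too few cells? A steady 90 with a clear oligomycin response is a usable signal. Protein normalization can rescale these values but cannot change their sign. I see little to gain from re-titration.

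The sensor records oxygen loss from any consumer, and these wells also contain live bacteria, since washing leaves intracellular ones behind. M. tuberculosis has a rotenone-insensitive NADH dehydrogenase and a cytochrome bd oxidase that bypasses the antimycin target, and uncouplers can accelerate its respiration. FCCP could thus raise bacterial consumption that the last injection cannot stop. Host oxidase activity rising during the run would look the same, so I can't name the source. But a constant extra consumer would cancel in the subtraction. Something has to increase after the oligomycin readings, and FCCP is both my leading suspect and unnecessary for measuring leak.

I'm confident that the negative leak is an artefact, and moderately confident that FCCP provokes it. The change I would make is to omit FCCP, following oligomycin directly with rotenone/antimycin at the same doses and seeding density. I'd keep a few infected wells on the original sequence for comparison, and use the leak values to judge the project only if omission brings the final rate below the oligomycin plateau.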